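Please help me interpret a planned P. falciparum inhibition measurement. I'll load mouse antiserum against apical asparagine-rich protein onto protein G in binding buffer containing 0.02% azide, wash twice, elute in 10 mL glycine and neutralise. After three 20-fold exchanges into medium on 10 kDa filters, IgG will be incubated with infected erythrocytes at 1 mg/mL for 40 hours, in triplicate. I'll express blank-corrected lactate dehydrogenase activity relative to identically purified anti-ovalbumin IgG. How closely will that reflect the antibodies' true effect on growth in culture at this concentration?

Azide is worth a quick calculation, because it can poison parasites and 0.02% is about 3 mM. Three 20-fold exchanges dilute a freely filtered solute 8,000-fold, leaving about 0.4 µM even if the eluate were undiluted binding buffer. Elution into azide-free glycine lowers that further. Inhibition would need roughly tens of micromolar or more, so the margin is ample. The same exchanges reduce a typical 0.1 M glycine buffer to about 12 µM, which is harmless.

Your anti-ovalbumin IgG shares those residues, the acid exposure and the nonspecific effects of mouse IgG at 1 mg/mL. Cancellation could fail if one preparation had a much lower yield and needed far more concentrating, but small solutes pass through the filter instead of concentrating with the antibody. With both preparations in medium at the same IgG concentration, little should differ besides specificity.

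One thing that does not cancel in a ratio is lactate dehydrogenase contributed by the starting parasites, which an uninfected-cell blank leaves in both readings. If that were roughly 10% of the final control signal, a true 50% inhibition would read as 45%. It would become serious only if the control barely multiplied. With the usual synchronised late trophozoite or schizont start, 40 hours covers reinvasion, when these antibodies should act, and lets the new generation mature enough to dominate the signal.

I would expect your measurement to reflect the true effect closely, within ordinary assay scatter and with at most a slight underestimate from the starting signal. Using the usual parasite-selective APAD assay, calculate inhibition as 100 × (1 − test/control) from the blank-corrected activities. You can read that as the specific effect of this antiserum's total IgG at 1 mg/mL over one invasion cycle, and you do not need an extra azide-removal step.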